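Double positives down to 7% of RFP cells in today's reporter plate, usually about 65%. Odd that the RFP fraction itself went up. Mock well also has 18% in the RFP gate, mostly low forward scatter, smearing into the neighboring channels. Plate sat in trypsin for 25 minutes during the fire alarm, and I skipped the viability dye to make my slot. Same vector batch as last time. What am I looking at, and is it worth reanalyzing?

You are most likely looking at dead and damaged cells whose autofluorescence falls in the RFP gate. The mock has no RFP, and low forward scatter with signal across several channels is typical after prolonged trypsin. Those events inflate the RFP count and dilute your double positives. It is worth reanalyzing, though probably only for a qualitative answer.

1. Backgate the mock's RFP events onto forward and side scatter, then draw a tighter cell gate that excludes them. Apply it to every well and select singlets.
2. Plot RFP against a neighboring channel, preferably an unused one. Autofluorescence tends to run diagonally, while real RFP lies nearer its own axis. Exclude the diagonal, taking care to keep true double positives if you use the reporter channel.
3. Check that the mock is now below about 1% RFP-positive, and that the same gating strategy still gives about 65% on your last good run.
4. Recalculate, ideally with at least 1,000 clean RFP events per well.

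If the figure returns to near 65%, the reporter was probably fine. However, dilution alone would require nearly nine in ten RFP events to be false to turn 65% into 7%. If your samples' RFP fraction is well above the mock's 18%, expect only partial recovery. Damaged cells may also have leaked soluble reporter, or responders may have died preferentially, and gating can't repair either.

Repeat the plate for any number you intend to report. Trypsinize for about 3 to 5 minutes, quench with serum-containing medium and keep the cells cold. DAPI can go in just before acquisition without a wash, so it won't cost you your slot, provided that channel is free. Include a positive control, and if healthy cells still read low, check the inducing treatment and the reporter's detector settings.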